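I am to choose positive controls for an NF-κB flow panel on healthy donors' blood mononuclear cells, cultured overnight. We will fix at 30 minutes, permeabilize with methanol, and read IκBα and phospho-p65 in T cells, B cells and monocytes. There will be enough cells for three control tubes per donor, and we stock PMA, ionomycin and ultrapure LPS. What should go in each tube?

My instinct is to borrow the T cell recipe from cytokine staining, but that means taking the requirements of an end product and applying them to one of its first steps. An end product can need several signals to converge, while each contributing branch needs only its own.

Cytokine production calls for PMA and ionomycin together. I am reading just the NF-κB branch, which protein kinase C can probably start without the added calcium signal. If I assumed both drugs were essential, I would reject a sound one-drug control, and might later blame old ionomycin for a failure that lay elsewhere.

The known pattern is that PMA alone activates NF-κB in essentially all T cells and B cells under these conditions. Monocytes give no robust response to it, which I could not have deduced from the pathway. They respond strongly to LPS, and the lymphocytes do not.

So my tubes will be vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS. Each gets 30 minutes in a 37°C water bath, followed by ten volumes of fixative for 10 minutes at 37°C. Comparing every lineage with its own vehicle, I will pass a run when IκBα falls and phospho-p65 rises throughout both lymphocyte populations with PMA, and in monocytes with LPS.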